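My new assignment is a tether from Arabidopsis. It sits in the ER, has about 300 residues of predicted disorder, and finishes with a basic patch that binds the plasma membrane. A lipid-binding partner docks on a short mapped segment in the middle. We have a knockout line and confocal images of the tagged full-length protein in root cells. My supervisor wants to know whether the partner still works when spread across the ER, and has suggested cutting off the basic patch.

That cut would leave 300 disordered residues attached at one end. Yeast Ist2, treated this way, can mislocalize and seemingly aggregate even at native promoter strength, while a replacement plasma membrane anchor rescues it. I could end up blaming the partner's position for a defect caused by unusable tether. Re-anchoring wouldn't serve my purpose, since it returns the partner to contacts.

I'll graft the docking segment onto the cytosolic side of a reliable ER protein, trying spacers of about 25 and 40 residues to hold it clear of the membrane. This approach is untested, so I'll try two carriers and include the truncation for comparison.

In the knockout, I'll image each beside the full-length protein and an ER marker, looking for the network and nuclear envelope. Recurring puncta or faint signal will mean redesigning, since choosing dimmer lines may not help. Next I'll check recruitment against a docking mutant, and only then assay function.

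Other labs' findings are mixed, and a plant tether may tolerate a free linker. My truncation images will check that.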